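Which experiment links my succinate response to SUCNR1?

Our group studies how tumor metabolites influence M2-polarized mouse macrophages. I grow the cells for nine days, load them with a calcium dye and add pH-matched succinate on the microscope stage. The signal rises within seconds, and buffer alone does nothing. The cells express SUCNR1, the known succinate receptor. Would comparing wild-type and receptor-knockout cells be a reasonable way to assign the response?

Best answer: Yes, go ahead with the knockout. The identity of the active molecule becomes a worry when a metabolite works over days, as kynurenine does on macrophage CD206, because the cells have time to turn it into something else. You would then block conversion and see whether the product still works. Your signal arrives in seconds, which fits direct receptor activation and leaves essentially no time for a product to accumulate. Give both genotypes buffer or succinate, then ATP to confirm that they can mobilize calcium. Losing only the succinate response in knockout cells supports SUCNR1.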